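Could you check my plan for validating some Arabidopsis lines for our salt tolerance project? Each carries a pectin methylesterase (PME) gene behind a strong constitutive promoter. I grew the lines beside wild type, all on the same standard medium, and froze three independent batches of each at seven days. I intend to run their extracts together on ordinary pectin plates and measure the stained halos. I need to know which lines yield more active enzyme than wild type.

Load equal amounts of protein from each line and from wild type side by side on the same plate, just as you propose. That comparison answers your question.

A common plate can mislead when a treatment such as NaCl stimulates existing enzyme through its ionic surroundings. Extraction removes that difference, and the salt then has to be supplied in the gel. Your seedlings all grew on one medium, and you are looking for a difference in enzyme abundance, which carries over into the extract.

Prepare every batch in the same extraction buffer and load 5 µg protein per well in matched volumes. Use your usual gel of 0.1% highly esterified pectin and 1% agarose at pH 7.0, with boiled extract as a negative control. Incubate overnight at 37°C, stain with ruthenium red and measure the halo areas. A dilution series of one extract will show whether your loading lies in the responsive range.

Treat each batch as one replicate, and keep the lines whose halos consistently exceed those of wild type.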